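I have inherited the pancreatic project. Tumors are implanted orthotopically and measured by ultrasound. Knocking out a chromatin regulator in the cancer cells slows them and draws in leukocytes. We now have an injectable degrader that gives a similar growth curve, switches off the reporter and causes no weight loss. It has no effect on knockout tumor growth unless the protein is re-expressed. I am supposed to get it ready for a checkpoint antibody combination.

What do I actually know about immunity under the degrader? Nothing so far. The reporter tells me about the pathway, and the rescue suggests that growth control needs the target. A mouse can lose leukocytes without losing weight. The knockout left the host untouched, but this molecule will reach marrow and lymphocytes. It could behave like acriflavine, which can mimic Ago2 deletion on growth while pushing infiltration the other way.

First, I'll list what else the degrader binds or destroys. Anything that injures dividing cells makes a reversal more plausible.

Second comes the experiment that deserves most of my effort. I need vehicle, degrader, wild-type and knockout groups in immunocompetent mice, and the same four in Rag2-deficient mice. Within each host, I'll calculate R = mean ultrasound volume with intervention / mean volume of its control.

Third, I'll fit log volume against intervention, host and their interaction, separately for degrader and knockout. If R moves toward 1 in deficient mice, the benefit needs adaptive immunity. If it stays equally low, T and B cells are dispensable, though innate cells might still matter.

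Fourth, I'll weigh and dissociate tumors around day five of dosing and count CD45+ cells and subsets per milligram. Sampling early limits confounding by size, and later harvests will show whether the change lasts.

Fifth, if counts are down, I'll examine blood, spleen and degrader-treated knockout tumors. Losses there would point beyond the target in cancer cells, although they wouldn't separate off-target toxicity from degradation of the host's own protein.

Finally, I'll advance the degrader only if it matches the knockout in both immune dependence and direction of infiltration. Otherwise our mechanism rests on genetics, and I'll evaluate another molecule before adding antibody.

I shouldn't assume failure either. The precedent is thin and other labs' findings are inconsistent, so I have to find out in this model.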